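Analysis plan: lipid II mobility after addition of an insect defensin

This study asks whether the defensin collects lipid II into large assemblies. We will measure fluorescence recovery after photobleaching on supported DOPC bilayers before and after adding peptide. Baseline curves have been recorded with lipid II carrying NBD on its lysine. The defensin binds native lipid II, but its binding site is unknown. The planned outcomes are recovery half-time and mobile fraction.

The primary analysis will use lipid II labelled at the omega end of its undecaprenyl tail, with baselines recorded afresh. Recovery curves follow only fluorescent molecules. If a lysine dye obstructs a ligand that engages the stem, those molecules may keep diffusing freely and falsely suggest that nothing assembles.

We will combine 0.1 mM omega-azido lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol overnight, in darkness at room temperature. DEAE cellulose purification and a phosphate assay will follow.

Mobile fraction will be calculated from intensities as (plateau − postbleach)/(prebleach − postbleach) and compared with untreated bilayers, as will half-time. Because evidence on label position is sparse, the lysine probe will be run alongside. A negative with that probe alone will count as inconclusive.

Reduced mobility does not prove oligomerisation. We will claim assembly only if atomic force microscopy shows it with 1 mol% native lipid II and not in bilayers lacking lipid II. Physiological interpretation will await titrations in 1:1 DOPC/DOPG, with and without 1 mM calcium.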